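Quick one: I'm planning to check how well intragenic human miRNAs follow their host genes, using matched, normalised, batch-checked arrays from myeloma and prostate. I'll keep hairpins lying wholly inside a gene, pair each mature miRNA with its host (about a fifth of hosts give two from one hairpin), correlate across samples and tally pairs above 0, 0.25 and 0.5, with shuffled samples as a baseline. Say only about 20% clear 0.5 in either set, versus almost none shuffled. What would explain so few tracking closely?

I first wondered whether counting both products of a hairpin drags the tally down, since the minor arm is often near background. But if a fifth of hosts give two, those extra arms are only about a sixth of all pairs. Even if every one failed, removing them would lift 20% to just 24%, so that isn't the explanation.

The shuffled baseline says the coupling you do see is well beyond chance. For the rest, sitting inside a gene doesn't guarantee sharing its transcript, because some hairpins have their own promoters or lie antisense. Even with shared transcription, Drosha and Dicer processing and Argonaute loading vary, and mature miRNAs often outlast their host mRNAs. Some mature sequences also come from several loci. Array noise and limited variation across samples will pull further pairs below 0.5.

So I'd read it as real but partial coupling. Separate transcription, processing and turnover, compounded by measurement noise, leave only a minority of hosts as good stand-ins for their miRNAs.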